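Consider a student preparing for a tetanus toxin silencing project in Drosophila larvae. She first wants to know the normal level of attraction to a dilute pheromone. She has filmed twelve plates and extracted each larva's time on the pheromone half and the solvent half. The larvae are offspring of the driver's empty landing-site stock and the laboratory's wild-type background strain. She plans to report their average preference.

Before accepting any score as normal, ask what the animals express. In silencing projects, trouble arises when the reference larvae express inactive tetanus toxin. That protein can weaken attraction without cleaving synaptobrevin, so their score may lie between the normal and silenced values. These larvae carry no toxin transgene of either kind. The concern does not apply, and the student's plan is correct.

For each larva, she calculates preference as (time on pheromone − time on solvent)/total time. She then averages within each plate, because larvae sharing a plate are not independent replicates. The mean of the twelve plate scores is her estimate of normal attraction at this dose in this background.

If the plate scores are roughly normally distributed, the 95% confidence interval is the mean ± 2.20 × s/√12, where s is their standard deviation and 2.20 is the t value for eleven degrees of freedom. An interval wholly above zero indicates attraction. She reports the estimate as it stands, along with the genotype, dose and number of plates.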